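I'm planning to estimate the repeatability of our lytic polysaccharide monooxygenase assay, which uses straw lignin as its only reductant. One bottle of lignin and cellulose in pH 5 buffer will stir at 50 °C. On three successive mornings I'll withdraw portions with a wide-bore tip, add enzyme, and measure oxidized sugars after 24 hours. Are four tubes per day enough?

Before counting tubes, consider that each morning's portions come from an older stock. When a mixture can still react, successive samples may be different materials. Chemists see this with crude sulfonated emodin, a modified pigment, which loses acid groups over hours in solvent, probably by hydrolysis, so early and late spectra disagree.

Your bottle might also drift, by its own unknown route. A warm day's contact between lignin and cellulose before enzyme addition can diminish the product. You would then report ageing as poor repeatability, with a low mean besides, and extra tubes would fix neither.

Four a day is a reasonable start, provided each set is made fresh. Weigh twelve dry lignin portions, and add cellulose, buffer and enzyme together on the morning of use. The penalty isn't consistent across labs, so check it by running portions from a two-day-old bottle beside the last set, with identical reaction times. Use a shared stock in future only if its blank-corrected yield is close to the fresh value.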